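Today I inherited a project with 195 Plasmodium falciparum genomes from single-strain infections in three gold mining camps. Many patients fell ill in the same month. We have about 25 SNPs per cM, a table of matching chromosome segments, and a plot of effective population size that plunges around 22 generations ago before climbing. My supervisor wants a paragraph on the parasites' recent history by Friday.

First I must look for immediate relatives, by summing each pair's hmmIBD segments and dividing by the map length. Values around 0.25 to 0.5 suggest siblings, so dropping clones will not be enough. I will prune at 0.9, 0.5 and 0.25 and rerun IBDNe each time.

My reason is that even correct segments with ancestors less than 1.5 generations ago can partly produce a plunge around generation 20. Simulated curves lose much of it once those segments go, but I cannot read ages off our table. Pruning is only an unvalidated stand-in, and too much could push recent sizes upward.

Would a 4 cM floor be easier? It would spare the long family segments and damage the older end of the plot, so I am staying at 2 cM.

Not every lab sees the same effect. I need matched simulations of a smooth history, where ages are known, to check the removal and choose my thresholds. Friday's paragraph will give the general trajectory and call the plunge a possible artifact, with no bottleneck date.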